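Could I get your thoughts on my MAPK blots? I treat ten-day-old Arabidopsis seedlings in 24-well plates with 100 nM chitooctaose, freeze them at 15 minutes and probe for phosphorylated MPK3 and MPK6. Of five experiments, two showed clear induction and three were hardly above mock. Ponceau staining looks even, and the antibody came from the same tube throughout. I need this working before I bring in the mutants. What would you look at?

My first suspect is handling, which activates MPK3 and MPK6 within minutes and can mask induction. Compare the mock lanes on your existing blots: strong mocks point to the first cause below, while faint bands throughout point to the others.

1. The seedlings were disturbed. Change the medium the evening before, add elicitor gently without moving them, and blot and freeze each sample within seconds.
2. The dose is marginal or inconsistent. Chitooctaose dissolves poorly and can settle after thawing. Make a fresh, dilute stock, check that it has dissolved, freeze single-use aliquots and try 1 µM. Root chitinases may also eat into a low dose, so keep seedling number and volume the same between runs.
3. You are catching the decline. Activation often peaks at 5 to 10 minutes, so stagger additions to keep the timing exact.
4. Phosphate is lost during extraction, which Ponceau won't reveal. Keep tissue frozen until it meets buffer containing fresh phosphatase inhibitors, or grind and add hot SDS sample buffer directly.

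Next time, run mock, 100 nM and 1 µM at 5, 10 and 15 minutes, plus untouched seedlings and 100 nM flg22 at 10 minutes. Load an extract from a successful experiment too. If only that extract works, suspect extraction or seedling health; if flg22 also works, suspect the oligomer. If even that fails, check transfer and detection, and block with BSA.

Bring in the mutants after three consecutive good runs.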